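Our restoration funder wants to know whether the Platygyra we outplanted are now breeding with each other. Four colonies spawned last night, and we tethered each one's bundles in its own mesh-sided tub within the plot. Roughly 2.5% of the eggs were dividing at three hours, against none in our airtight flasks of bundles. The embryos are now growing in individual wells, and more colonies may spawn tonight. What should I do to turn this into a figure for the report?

Rear those embryos to about 36 hours and genotype them and the adults at several hundred SNPs before claiming interbreeding. Platygyra can self, so sperm from the bundles themselves could explain all 2.5%, even with negative flasks. Include each mother as a candidate father, confirm outcrossing by non-maternal alleles, and report 2.5% times the outcrossed share. Until then, call it a maximum that may be entirely selfing. Tonight, read the flasks again at six hours, since sparse evidence suggests selfing can begin after the usual count.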